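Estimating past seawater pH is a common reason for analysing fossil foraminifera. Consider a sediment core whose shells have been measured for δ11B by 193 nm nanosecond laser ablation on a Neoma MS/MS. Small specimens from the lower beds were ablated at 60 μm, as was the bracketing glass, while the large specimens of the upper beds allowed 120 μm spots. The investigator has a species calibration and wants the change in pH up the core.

On this instrument, carbonate δ11B tends to read high when the sample beam exceeds the glass beam, contrary to plasma-loading predictions. Each spurious 1‰ adds roughly 0.1 to inferred pH, so the upper beds could show a false increase. Before calculating pH, remeasure those shells and the glass at 60 μm with otherwise identical settings. Do not adjust either diameter to balance ablated mass. Verify the run against a carbonate of accepted composition, and then apply the calibration. The bias is too thinly characterised, and too dependent on material, for a general correction to rescue the original values.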